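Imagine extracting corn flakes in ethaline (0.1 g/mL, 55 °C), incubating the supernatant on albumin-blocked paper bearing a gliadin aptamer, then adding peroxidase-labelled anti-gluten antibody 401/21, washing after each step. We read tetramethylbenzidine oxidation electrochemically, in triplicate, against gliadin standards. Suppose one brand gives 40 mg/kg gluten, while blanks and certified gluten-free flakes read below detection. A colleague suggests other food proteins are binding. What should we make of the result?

Your colleague's best candidate is zein, the abundant maize prolamin, which ethaline may extract and which could deposit on the paper during an aqueous wash. But it would also have to retain the anti-gluten antibody, and your gluten-free flakes supply much the same maize proteins through the same steps without giving a signal. An interferent would need to be peculiar to this brand and mimic about 4 mg/L of gluten in the extract, which is unlikely.

I also considered whether warm ethaline could strip the albumin block or leave residues that affect peroxidase or TMB. The negative flakes argue against that too, and washing removes the solvent and soluble food components before detection. Any native peroxidase is unlikely to survive toasting.

There is a much simpler source of the signal: ordinary corn flakes commonly contain barley malt, whose hordeins are gluten, and wheat cross-contact is also possible.

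I would treat this as real gluten, at about 40 mg/kg against your gliadin calibration, or twice the 20 mg/kg gluten-free limit. Check the ingredients for malt. If it is present, the exact amount is less certain, because barley proteins and their fragments respond differently from wheat gliadin, and a competitive R5 ELISA would be appropriate for a regulatory figure.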